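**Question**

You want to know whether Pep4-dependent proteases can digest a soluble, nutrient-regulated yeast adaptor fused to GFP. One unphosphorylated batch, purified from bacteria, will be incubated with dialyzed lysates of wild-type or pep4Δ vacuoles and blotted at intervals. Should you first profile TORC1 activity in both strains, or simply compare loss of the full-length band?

**Model answer**

A deletion is being used to assign a function, which can mislead when it disables something else too. In living yeast, deleting PEP4 can restore a protein with no sign of vacuolar entry, possibly by changing the nutrient signals that destabilize it. Rescue there calls for checks of location, free GFP and phosphorylation.

That indirect route needs the substrate to encounter working signaling machinery. Here identical substrate is added to cell-free lysates, and dialysis has removed the ATP that kinases need.

Simply compare the bands, using equal amounts of lysate. Loss with wild-type lysate and persistence with pep4Δ lysate would show that Pep4-dependent proteases can digest the fusion.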